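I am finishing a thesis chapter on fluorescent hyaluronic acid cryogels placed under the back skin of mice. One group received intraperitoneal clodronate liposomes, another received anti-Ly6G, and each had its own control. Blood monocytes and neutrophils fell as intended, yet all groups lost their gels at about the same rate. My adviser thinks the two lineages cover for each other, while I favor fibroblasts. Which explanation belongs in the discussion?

Neither follows from these data, which leave both lineages unresolved. Clodronate given this way can clear most blood monocytes while sparing implant macrophages. Neutrophils keep arriving despite antibody treatment, and a handful may oxidize the gel at nearly full speed.

Count both lineages in explants, early and near the control half-life, including intracellular Ly6G staining. Treated counts divided by control counts give the surviving fractions, but even low values cannot establish dispensability.

Put most of your effort into two further experiments. First, test whether gels persist in gp91phox-deficient mice relative to controls matched for sex and background, using baseline-normalized fluorescence. Second, irradiate mice, transplant stem cells, and examine explants before and at the onset of signal loss. Oxidized alginate should hydrolyze normally in those hosts, which checks for nonspecific effects.

If the mutants retain their gels and the transplanted mice start degrading theirs when neutrophils arrive, you can argue for a key neutrophil role. Support for this interpretation is still narrow, and separating neutrophils from macrophages would take neutrophil-restricted deletion or neutrophil rescue.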